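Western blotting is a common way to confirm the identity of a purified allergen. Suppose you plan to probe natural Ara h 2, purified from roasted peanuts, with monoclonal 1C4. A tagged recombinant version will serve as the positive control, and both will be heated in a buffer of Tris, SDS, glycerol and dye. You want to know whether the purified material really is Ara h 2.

**1. What will this blot show if the material is authentic?**

The recombinant will give a band, and the natural protein will give no detectable signal. The buffer lacks reductant, and 1C4 detects Ara h 2 purified from roasted peanuts only after reduction. Heating in SDS is not enough. The protein is still present, since it stains with Coomassie at the expected size and pooled IgE from peanut-allergic patients detects it strongly on a blot.

**2. Why does the positive control give no warning?**

1C4 recognizes the tagged recombinant whether or not it is reduced. Its band proves that the reagents work, but it cannot show that the natural protein is detectable in the same buffer. Trusting it would lead you to reject genuine material.

**3. How should you prepare the sample?**

Mix three volumes of protein with one volume of 4× SDS sample buffer containing 300 mM dithiothreitol (DTT), and heat at 95 °C for 10 minutes. Load 2 µg per lane, probe with 1C4 at 1:1,000, and judge identity from the reduced isoform bands near 16–18 kDa.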